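A dried blood spot left overnight in guanidine at 65 °C yields more human DNA than one treated for an hour, yet scarce malaria DNA can become undetectable. The cause is unknown. Harsher treatment can evidently improve a convenient indicator while reducing the thing actually sought.

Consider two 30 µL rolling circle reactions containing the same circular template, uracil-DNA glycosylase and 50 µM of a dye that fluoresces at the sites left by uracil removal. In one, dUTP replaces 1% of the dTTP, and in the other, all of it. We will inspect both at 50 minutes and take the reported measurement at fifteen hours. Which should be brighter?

One tube uses the most extreme setting available, where losses may outweigh gains without an interim check revealing them. Full substitution resembles the prolonged lysis, and the early inspection resembles the reassuring human DNA. Trusting it would overrate the fully substituted tube.

The analogy cannot supply the outcome, which is a particular property of this reaction. High fractions lead for approximately 100 minutes, but fractions below about 2% eventually outshine them, probably because well-spaced dyes escape mutual quenching. Expect 100% to win at inspection and 1% at fifteen hours.

Since the optimum may vary with template and dye, add 0, 0.5, 2 and 10% tubes at the same total of dUTP plus dTTP. Subtract the zero control, and choose from the fifteen-hour values.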